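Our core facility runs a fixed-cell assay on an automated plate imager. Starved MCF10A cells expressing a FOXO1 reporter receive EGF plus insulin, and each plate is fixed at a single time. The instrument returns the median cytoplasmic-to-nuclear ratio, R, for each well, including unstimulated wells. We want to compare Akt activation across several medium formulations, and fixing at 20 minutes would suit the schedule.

A 20-minute endpoint would overstate Akt's contribution. Write the rise above unstimulated wells approximately as ΔR = A + N, where A is Akt-driven export and N is transient export, probably from other kinases. Both follow stimulation, so baseline subtraction leaves N intact.

Full Akt inhibition removes A, giving f = ΔR_inhibitor / ΔR_vehicle ≈ N / (A + N). Thus ΔR measures Akt only once f approaches zero, after roughly an hour. Fix a pilot time series with two Akt inhibitors separately, and choose an endpoint, perhaps 90 minutes, where both fractions remain near zero.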